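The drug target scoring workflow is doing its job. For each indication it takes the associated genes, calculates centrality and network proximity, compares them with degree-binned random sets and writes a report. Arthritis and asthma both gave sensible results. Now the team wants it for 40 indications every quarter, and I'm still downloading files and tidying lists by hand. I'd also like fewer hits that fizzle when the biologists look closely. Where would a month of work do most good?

I'd spend about half the month automating the inputs and half on hit quality, leaving the core scoring method alone. At 40 indications, hand tidying will be both your bottleneck and a source of silent errors.

Use the first two weeks to make it run from one command, with Snakemake or Nextflow and a configuration file listing each indication's ontology ID. Pull associations from a versioned Open Targets release, map everything to Ensembl gene IDs, and turn your manual edits into rules plus a small exceptions file. Freeze the inputs each quarter, and flag unmapped identifiers, large changes in list size and indications with fewer than about 20 genes. Reproducing your arthritis and asthma results is the acceptance test.

In week three, go through 20 or so fizzled hits with the biologists and record why each failed, because that tells you which filters to build. My first suspect is study bias, which degree binning only partly removes. Favour genetically supported input genes over text-mined ones, and check whether hits persist in a systematic network such as HuRI or BioPlex. Flag targets that rank highly across many unrelated indications, which running 40 gives you for free. Then add expression in the relevant cell types, tractability, essentiality and, where known, direction of effect, since proximity can't tell you whether to inhibit or activate. Show these as columns so the biologists can see the reasons.

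If the failures look like generic members of a process such as immune signalling, try a second null. Functions have characteristic network positions regardless of disease, which neither degree bins nor systematic networks correct for. Swap genes in and out of random non-disease sets until their counts of broad GO process terms match the indication's, and report both scores. The benefit for target ranking is uncertain, so check it in your benchmark.

Keep week four for a benchmark and a full run. Ask whether established drug targets reach the top 20 or 50 more often than they do when ranked by degree or genetic evidence alone. Exclude drug-derived evidence from the inputs, or the test is circular, and hold back some indications from any tuning. Where the network adds nothing, lead with the genetics.

If time runs short, keep the automation and the review of failures. Have each report highlight what changed since last quarter, as nobody will reread 40 in full.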